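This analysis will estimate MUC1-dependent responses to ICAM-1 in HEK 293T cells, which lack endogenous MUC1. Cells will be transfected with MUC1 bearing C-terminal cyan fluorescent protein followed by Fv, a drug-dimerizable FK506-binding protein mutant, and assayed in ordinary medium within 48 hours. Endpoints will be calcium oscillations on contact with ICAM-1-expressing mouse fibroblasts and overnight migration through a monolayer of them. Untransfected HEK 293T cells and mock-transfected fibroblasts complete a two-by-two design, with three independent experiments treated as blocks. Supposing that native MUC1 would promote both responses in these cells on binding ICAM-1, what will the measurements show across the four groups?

The prediction depends on whether the fusion protein behaves like native MUC1. ICAM-1 binds the extracellular region of MUC1, and signalling proceeds through the cytoplasmic tail and associated proteins such as Src. Both added domains lie inside the cell, leaving the binding region intact.

One concern is that these domains might cluster MUC1 without ligand, raising the response on mock fibroblasts and obscuring the effect of ICAM-1. However, Fv is designed to dimerize on addition of a bivalent synthetic drug, which ordinary medium lacks. Cyan fluorescent protein can associate weakly with itself, and confinement to a membrane favours this, but it would have to drive signalling close to its maximum to erase the ligand response. A small baseline shift is more plausible.

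A second concern is that roughly 40 kDa of added protein might obstruct the tail. The tail is flexible, though, and its relevant docking motifs are internal, with no evident need for a free C terminus. Some change in response size is possible, but abolition is unlikely.

Transient expression also leaves some cells without MUC1. This dilutes a population average, but HEK 293T cells transfect efficiently and expression is usually strong at 24–48 hours, so the direction of the result should hold. Cyan fluorescence can identify expressing cells during calcium imaging.

The MUC1-transfected cells on ICAM-1 fibroblasts should therefore show the most calcium oscillation and the greatest overnight migration. Transfected cells on mock fibroblasts, and untransfected cells on either monolayer, should remain at or near baseline, with some background calcium activity and migration. The MUC1-dependent response is estimated within each experiment as the ICAM-1 minus mock difference in transfected cells, less the same difference in untransfected cells. That interaction should be positive for both endpoints, without any dimerizing drug.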